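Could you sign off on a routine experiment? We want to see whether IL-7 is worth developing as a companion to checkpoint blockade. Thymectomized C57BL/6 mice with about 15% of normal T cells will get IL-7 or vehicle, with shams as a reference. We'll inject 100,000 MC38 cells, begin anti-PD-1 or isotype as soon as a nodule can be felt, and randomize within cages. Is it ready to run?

Your design assumes that the unrescued group will do badly, yet it gives that group a very modest job. Systems with spare capacity can lose most of it and still meet a small demand. Adding capacity back then changes little that you can measure.

The spare capacity here is the T-cell pool, and the modest job is a newly palpable, immunogenic tumor. Your vehicle mice may respond well to anti-PD-1 despite their counts. IL-7 would have no room to help, and you might abandon it without having given it a fair test.

Because early monotherapy can mask severe lymphopenia, hold the IL-7 arms until you have run a pilot. Compare antibody with isotype in shams and depleted mice at several starting volumes, including 100–200 mm³. Some laboratories see good responses at that size in normal mice, but the antibody can also fail there, so check before adding other treatments.

Should your shams stop responding before the hosts diverge, pilot chemoradiotherapy in all arms at 100–150 mm³. Give 12 Gy locally and 4 mg/kg cisplatin intraperitoneally on day 0, then 10 mg/kg antibody or isotype on days 2, 5 and 8. Start the IL-7 experiment once you have a setting where shams clearly benefit and depleted mice fall short.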